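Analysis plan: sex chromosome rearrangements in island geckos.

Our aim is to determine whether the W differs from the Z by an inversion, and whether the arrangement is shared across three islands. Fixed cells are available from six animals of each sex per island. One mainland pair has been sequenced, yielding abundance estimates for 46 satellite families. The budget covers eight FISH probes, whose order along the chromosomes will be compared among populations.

Landmark selection comes first. Four probes will target highly and moderately abundant tandem families regardless of sex bias, because read ratios ignore position and autosomal copies conceal W enrichment.

Up to four will target families with normalized female/male ratios of at least 2 or below 0.75, or without male reads. Abundant candidates take priority, but rare female-biased ones remain eligible as possible W-exclusive markers.

Even the strongest ratio with a large absolute excess may reflect autosomal polymorphism. We will therefore infer rearrangements only from sites mapped consistently in several geckos per sex.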